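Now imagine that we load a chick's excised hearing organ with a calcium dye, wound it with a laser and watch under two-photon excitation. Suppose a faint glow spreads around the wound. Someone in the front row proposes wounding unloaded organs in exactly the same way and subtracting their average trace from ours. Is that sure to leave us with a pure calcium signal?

No, but we need that control. Excised mouse cochlea can brighten without indicator, with calcium-like timing, so skipping it risks counting the tissue's own light as calcium. Whether chick tissue does this needs checking, and responses vary between wounds, so subtraction is approximate.

Wound several sites in unloaded organs from about three age-matched chicks, at identical settings, and compare raw fluorescence changes. If they barely brighten, carry on normally. Otherwise, include unloaded tissue in every condition, analyse only cells verified to contain dye, and call only the clear excess calcium.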